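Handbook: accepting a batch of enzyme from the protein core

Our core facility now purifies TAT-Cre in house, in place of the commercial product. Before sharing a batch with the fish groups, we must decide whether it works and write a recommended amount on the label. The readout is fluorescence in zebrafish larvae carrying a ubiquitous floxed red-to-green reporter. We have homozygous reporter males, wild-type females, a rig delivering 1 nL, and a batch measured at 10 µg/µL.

1. Centre the test on 1 ng per embryo, using 0.5, 1, 2 and 5 ng. A series around the 50–100 pg customary for mRNA would make a good batch look dead. Protein probably needs more because nothing renews it, whereas a transcript is read repeatedly. The 1 ng benchmark rests on one commercial lot and one reporter, so our own material needs this check.

2. Prepare 0.5, 1, 2 and 5 µg/µL, because at 1 nL the concentration in µg/µL equals the dose in ng. For this batch, these are 20-, 10-, 5- and 2-fold dilutions. Make them in ultrapure water, on ice, on the morning of use.

3. Divide each clutch among the four doses, a mock injection and an uninjected group. Some embryos fail without any treatment, and that loss should not be blamed on the enzyme.

4. Deliver the protein directly into the cell of one-cell embryos. Putting it in the chorion gives no conversion and says nothing about batch quality.

5. On day four, record the fraction of embryos that became healthy larvae. Among those, record the fraction that are uniformly green with no red. Counting any green as success would let a mosaic-producing dose pass.

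6. Multiply the two fractions for each dose. A batch that behaves like the commercial protein should yield about two thirds at 1 ng, with mostly mosaics at 0.5 ng. Conversion alone is a poor guide, since 10 ng can switch every healthy larva while leaving only about half the embryos healthy.

7. Label the batch with the dose giving the highest product. If even the top dose gives healthy mosaics, double it before rejecting the batch. Step down wherever deaths and malformations clearly exceed those in controls.

8. Record that product on the label too. Users divide the larvae they want by it to get the carriers needed, then add a margin and double the eggs if only half are carriers.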